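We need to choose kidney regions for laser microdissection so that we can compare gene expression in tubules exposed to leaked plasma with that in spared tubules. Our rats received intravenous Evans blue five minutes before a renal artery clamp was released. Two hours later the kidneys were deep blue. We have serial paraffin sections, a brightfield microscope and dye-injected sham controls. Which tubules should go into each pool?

Assign the pools from an adjacent section immunostained for albumin. The reason follows from how the color arises.

Evans blue binds albumin and escapes with it, coloring the whole organ. A paraffin section retains only a few micrometers of solvent-processed tissue. There, leaked dye can be invisible while blood inside vessels stays blue. A colorless tubule may therefore be full of albumin, and sorting by blue would put exposed tubules in the spared pool, blurring expression differences.

1. Stain the guide section with anti-albumin, peroxidase and DAB. Titrate until shams show only light staining of vessels and small droplets.
2. Quench endogenous peroxidase and run no-primary and DAB-only controls on injured tissue, since hemoglobin also produces brown.
3. Select tubules with brown lumens or diffusely brown cytoplasm as exposed, disregarding reabsorption droplets.
4. Select albumin-negative tubules as spared where an unstained neighboring section shows blue red cells. Regions with uncolored blood may never have reperfused.

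Evidence for the dye's invisibility is limited and qualitative, so compare your stained and unstained neighbors before dissecting.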